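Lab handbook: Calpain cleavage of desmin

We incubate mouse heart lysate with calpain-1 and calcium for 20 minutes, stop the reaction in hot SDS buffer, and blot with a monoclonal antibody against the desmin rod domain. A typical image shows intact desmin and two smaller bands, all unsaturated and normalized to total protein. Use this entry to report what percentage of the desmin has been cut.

1. **Run identical digests of purified desmin on a Coomassie gel and a blot.** An antibody can detect fragments very unequally even when each retains its whole epitope. Only an independent measurement exposes this, and loading normalization leaves it untouched. Try 0.01–10 U/ml calpain in tenfold steps.
2. Identify the stained bands by mass spectrometry, because migration can misrepresent mass.
3. Using dilutions linear in both methods, calculate each form's response, r = W/(C/M), from blot signal W, stain signal C and sequence mass M. This approximates signal per mole.
4. Spike digest into denatured heart lysate to confirm the factors and find each fragment's detection limit. Otherwise, a missing band is inconclusive.
5. Convert experimental intensities I to 100 × (I/r)/Σ(I/r), and add the fragments' percentages. These cover only tracked forms. Change antibody for barely visible fragments, since division would amplify noise.
6. Verify the calculation against a separate stained digest. Evidence for this bias is limited, and desmin may show none. If the factors agree within error, raw fractions suffice.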